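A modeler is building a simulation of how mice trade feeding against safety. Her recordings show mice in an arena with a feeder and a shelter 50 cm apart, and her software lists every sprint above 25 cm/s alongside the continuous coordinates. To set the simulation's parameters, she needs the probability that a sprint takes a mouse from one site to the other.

The natural first estimate is the fraction of sprints touching both sites. To see why it runs low, consider how a sprint arises.

A mouse starts moving at time a, exceeds threshold at b, drops below it at c and stops at d. Its journey spans [a, d], but the detector keeps [b, c]. At 30 cm/s for 0.3 s, that fragment covers 9 cm and cannot bridge 50 cm. The estimate could be zero even if every sprint belonged to a crossing, leaving the simulated mice sprinting in place.

Recovering the journey requires [b − w, c + w], with w at least as large as both b − a and d − c. Start at 1 s, then check when sprint-aligned speed returns to baseline, since no universal value is established. Relabel these windows as feeder, shelter, both or neither, and calculate:

P(crossing | sprint) = extended windows touching both sites / number of sprints.

Split crossings by visit order to obtain direction. Report the unextended estimate too, and rerun the simulation with w halved and doubled.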